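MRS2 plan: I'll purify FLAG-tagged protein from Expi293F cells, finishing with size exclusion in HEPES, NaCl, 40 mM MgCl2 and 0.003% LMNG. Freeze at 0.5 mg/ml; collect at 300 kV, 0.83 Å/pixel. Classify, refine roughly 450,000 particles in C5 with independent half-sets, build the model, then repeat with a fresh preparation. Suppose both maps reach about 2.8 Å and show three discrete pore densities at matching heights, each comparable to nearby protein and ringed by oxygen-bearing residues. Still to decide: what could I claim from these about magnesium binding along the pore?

Let's begin with the axis, where C5 averaging suppresses noise least and can merge slightly off-axis density. Could that give us three false ions? Noise would have to reach protein-like strength at the same three heights in independent preparations, each time inside an oxygen ring. That is very unlikely. A real ion slightly off-axis could still look centred, so we can check its position in C1.

Now let's go through the buffer. HEPES and LMNG are too bulky to explain compact peaks well, and chloride is disfavoured by oxygen-lined sites. Sodium and water are hard to distinguish from magnesium by density alone, but with 40 mM magnesium in a magnesium channel, they are less likely occupants. That concentration also fills weak sites, since it is roughly 40 or more times the free level in the matrix.

We can therefore claim three reproducible pore sites, reasonably assigned to Mg²⁺ at 40 mM MgCl2, and name the surrounding residues. We should report the distances, with about 2.1 Å to oxygen suggesting direct coordination and about 4 Å suggesting a hydrated ion. The maps don't establish affinity, simultaneous filling or physiological occupancy. A low-magnesium map and mutations at those rings would strengthen the assignment.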